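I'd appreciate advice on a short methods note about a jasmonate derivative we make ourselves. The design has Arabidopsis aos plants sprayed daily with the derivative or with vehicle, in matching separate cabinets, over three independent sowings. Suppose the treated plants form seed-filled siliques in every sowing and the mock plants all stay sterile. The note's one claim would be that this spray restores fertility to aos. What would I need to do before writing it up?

Siliques form on aos when a treatment makes up for the missing jasmonate well enough to overcome male sterility. Your mock plants show what happens without the derivative, and the independent sowings show that the difference repeats.

Trouble arises in this assay when a spray gives nothing and someone calls the compound inactive. Homemade JA-Ile, the active hormone, itself essentially fails as a spray on aos, although methyl jasmonate works reliably. A conjugate's failure therefore means little unless identically delivered JA-Ile reproducibly rescues. In the outcome you describe, there is no failure to interpret. You would have repeated rescue and a claim limited to that rescue, which would stand whatever a JA-Ile group did.

Count seed-bearing siliques per plant, show treated and mock values for each sowing, and state the dose, vehicle and schedule so that others can follow them. Keep the claim about the treatment, as you have it, since aos can convert supplied jasmonates into JA-Ile. With those results, go ahead and write the note without adding a control.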